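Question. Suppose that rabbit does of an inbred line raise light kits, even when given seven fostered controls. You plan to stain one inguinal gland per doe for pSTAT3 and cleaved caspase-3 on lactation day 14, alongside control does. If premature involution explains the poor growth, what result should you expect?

Model answer. The staining could be either raised or normal. The plan uses one member of a set to explain the performance of the whole set. Wherever members can deteriorate separately, the sampled one may be spared while their joint output drops. Kits feed from several pairs, so normal inguinal staining could lead us to reject a correct hypothesis.

In mice, thoracic #3 glands can regress early while the same animal's #4 glands keep normal involution markers. Nobody knows why, and the evidence is slight, so a similar split in rabbits is only a possibility to check.

Inspect every pair and record which teats are suckled. Collect thoracic and inguinal glands from each doe, along with any abnormal gland, and compare each separately with the same position in controls. Score alveolar loss and pSTAT5 as well as the planned markers. A negative inguinal result alone should be reported as "not detected in this gland".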